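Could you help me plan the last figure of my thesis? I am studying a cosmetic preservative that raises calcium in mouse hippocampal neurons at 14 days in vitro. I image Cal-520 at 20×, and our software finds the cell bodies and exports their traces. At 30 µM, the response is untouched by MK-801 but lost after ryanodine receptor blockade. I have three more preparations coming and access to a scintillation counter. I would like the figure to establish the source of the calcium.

Spend those preparations on measuring what your software leaves out. Cell bodies are rich in ryanodine-sensitive stores, while NMDA receptors cluster on dendrites. Your result could therefore repeat perfectly even if the preservative drives considerable influx through those receptors.

1. Set up vehicle and a concentration series, such as 10, 30, and 100 µM if solubility allows. A somatic effect of MK-801 may emerge only toward the top. Run each without blocker, with 0.5 µM MK-801, with store blockade, and with both. Verify the MK-801 against glutamate. Try 200 µM ryanodine with 2.5 µM bastadin 12 for stores, because some releasers resist ryanodine alone.

2. Focus so that neurites are visible. Apply fixed rules to baseline images to make a soma mask, a neurite mask, and a mask of all cellular area. The last is insufficient alone because bright somata can swamp it. Make sure NMDA gives a signal in all three.

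3. Subtract background and compute (F − F₀)/F₀ against each mask's own baseline, F₀. Inspect the rise near one minute and the plateau near five, when block may be more evident.

4. Give the uptake assay priority if cells run short. Incubate sister wells with ⁴⁵Ca and preservative for ten minutes under the same conditions. Wash with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count. The dendritic site of the missed influx is likely but unproven, so quiet neurites do not excuse you from this step.

5. Calculate fractional block as 1 − (preservative with blocker − blocker alone)/(preservative − vehicle). MK-801 can cut resting uptake by about half, which could otherwise pass for inhibition.

Evoked uptake that MK-801 prevents implicates NMDA receptors, though it does not show direct activation. Uptake that persists under store blockade is probably independent of release. Show fluorescence and uptake in separate panels, without combining them into percentages by source.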